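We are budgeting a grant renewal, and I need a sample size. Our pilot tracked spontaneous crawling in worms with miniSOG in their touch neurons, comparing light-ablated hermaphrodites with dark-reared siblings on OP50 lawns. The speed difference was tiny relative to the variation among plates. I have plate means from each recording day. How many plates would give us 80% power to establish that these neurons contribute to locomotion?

Your pilot may supply the wrong effect size. Dark-reared carriers can already be slowed by miniSOG expression, so you could be budgeting to detect only the remnant of a larger contribution. The evidence is mixed, making a short check of your strain worthwhile.

1. Record carriers and background-matched noncarriers, both lit and unlit, as undisturbed hermaphrodites on lawns. Include mec-4 loss-of-function animals to demonstrate sensitivity.

2. Estimate the gap between the two unlit groups, with an interval accounting for plate and day.

3. If carriers start out slower, budget for independent or lower-expression lines and acute ACR1 silencing. Replication will not remove the bias. Do not use that gap as your effect size either, because it might come from the insertion.

4. If baselines agree, light alone is harmless, and the mutant is slow, keep your design. For 80% power at a two-sided 5% level, plates per group are roughly 16 × (s/d)², where s is the standard deviation of plate means and d is the smallest difference worth detecting. Balance groups across days.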